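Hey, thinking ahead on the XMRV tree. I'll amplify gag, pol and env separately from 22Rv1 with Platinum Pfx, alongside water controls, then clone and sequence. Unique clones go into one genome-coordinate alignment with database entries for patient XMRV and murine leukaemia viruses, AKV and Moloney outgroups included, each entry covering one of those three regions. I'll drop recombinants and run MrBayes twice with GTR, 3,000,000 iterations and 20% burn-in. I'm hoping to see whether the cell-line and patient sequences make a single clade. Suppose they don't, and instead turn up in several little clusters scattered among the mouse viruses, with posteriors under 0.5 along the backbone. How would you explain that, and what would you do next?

Before reading any biology into that pattern, look at which sequences share alignment columns. Every entry, including the outgroups, covers only gag, pol or env. A gag sequence therefore has no sites in common with a pol or env sequence, and nothing bridges the three blocks. MrBayes treats the rest as missing data, so it can resolve relationships within a region but has no evidence for placing one region's sequences relative to another's. Even identical viruses would be split into gag, pol and env groups that wander around the tree. That is easily enough to give scattered clusters and backbone posteriors below 0.5, and more iterations won't fix it.

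Mouse DNA contamination could also put sequences among the mouse viruses, including through the mouse-derived hot-start antibody in Platinum enzymes. But 22Rv1 carries multiple XMRV proviruses that should swamp trace reagent DNA, so with clean water controls this is unlikely to explain your clones. Individual patient entries could still be mouse contaminants.

I'd read the scatter as an artefact of combining non-overlapping fragments, and would not infer multiple origins from it. Colour the tips by region, and you should find that each little cluster contains just one. Then build separate gag, pol and env trees, each trimmed to a shared stretch with its own AKV and Moloney sequences, and check convergence. Full-length genomes can provide a combined analysis, but only concatenate fragments known to come from the same provirus. Within each region, I expect the 22Rv1 and genuine patient-derived XMRV sequences to group together, with support limited by how informative that fragment is.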